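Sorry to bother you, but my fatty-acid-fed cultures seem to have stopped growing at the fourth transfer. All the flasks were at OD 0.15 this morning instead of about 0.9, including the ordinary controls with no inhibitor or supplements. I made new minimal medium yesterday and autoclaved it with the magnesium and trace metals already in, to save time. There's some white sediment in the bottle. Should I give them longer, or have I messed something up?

Remake the medium rather than waiting. Autoclaving probably precipitated the magnesium and trace metals as phosphates, which explains both the sediment and the stalled controls. It's easily fixed.

1. Autoclave the phosphate salts alone. Once cool, add separately sterilised magnesium and carbon source, plus filter-sterilised trace metals. Filtering the bad batch won't restore what it has lost.

2. Restart from transfer three, or from frozen stock if needed, since starvation could affect the stalled cells' lipids.

3. Run an ordinary control in both fresh and suspect medium. Normal growth only in the fresh one confirms the bottle was at fault. If both stall, check for an omitted ingredient, then the incubator and inoculum.

To save time in future, keep sterile concentrated stocks ready to mix.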